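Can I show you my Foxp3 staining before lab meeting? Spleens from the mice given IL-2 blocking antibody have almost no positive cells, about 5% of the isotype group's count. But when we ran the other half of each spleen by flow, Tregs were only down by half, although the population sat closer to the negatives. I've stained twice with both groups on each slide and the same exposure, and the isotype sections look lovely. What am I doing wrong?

Probably very little. Your flow result suggests that the remaining Tregs contain less Foxp3 and have fallen below the detection limit in sections. IL-2 signaling through STAT5 maintains Foxp3 expression as well as Treg survival, so blocking it should give both fewer and dimmer cells. Flow can still resolve those cells, but an exposure chosen for bright controls can lose them in spleen autofluorescence. Good isotype staining on the same slide, twice, makes a failed stain unlikely.

You can test this before lab meeting with the data you have. Compare Foxp3 median fluorescence within the Treg gate, then raise the gate until the treated count is about 5% of the control count. If plenty of control Tregs remain positive, a detection threshold could explain the discrepancy. Also reopen the raw images, brighten both groups equally and look for faint nuclei in the T cell zones. Check that the flow gate holds up against a fluorescence-minus-one control and conventional T cells, and whether "half" means percentage or absolute number.

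For the next stain, optimize on a treated spleen. Try a longer exposure and overnight primary at 4°C, at your current concentration and twice that. For paraffin sections, try pH 9 retrieval. A bright far-red secondary helps avoid autofluorescence, and tyramide amplification is the next step if that isn't enough. Add CD3 or CD4, then measure nuclear Foxp3 intensity within T cells and count per area of T cell zone, so that differences in sampling don't distort the comparison.

If the counts rise toward half of control, you have your explanation. If they don't, rely on flow for numbers and use the sections only to locate Foxp3-bright cells.

At the meeting, show the images beside the flow histograms and say that IL-2 blockade roughly halves Tregs and appears to lower Foxp3 in those remaining, so histology probably overstates the loss.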